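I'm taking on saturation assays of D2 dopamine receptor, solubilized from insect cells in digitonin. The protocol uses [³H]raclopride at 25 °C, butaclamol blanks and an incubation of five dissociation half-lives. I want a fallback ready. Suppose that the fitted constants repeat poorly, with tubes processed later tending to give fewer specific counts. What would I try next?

A result that depends on waiting time would mean that something is still happening after the calculated finish. My instinct would be to blame decay and work faster. But binding can also fall when intact sites ease into a weaker state more slowly than they first fill. In that case, hurrying takes me further from equilibrium.

That is the probable explanation for digitonin-solubilized M2 receptor from Sf9 cells. At 30 °C its N-methylscopolamine binding peaks near 20 minutes, then falls to a plateau spanning 9 to 21 hours, despite simple dissociation kinetics. It needs about 15 hours. For D2 this is only a suspicion, but if it holds, my early tubes would be the misleading ones, and I would overrate affinity or site number by favoring them.

My next move would therefore be to follow the fall to its end. I'd take raclopride at a tenth of Kd, at Kd and at ten times Kd, sample closely for an hour, and continue at 3, 6, 9, 15 and 21 hours. Persistent loss would point to inactivation. A stable floor would favor redistribution, especially if saturating raclopride added late recovered the missing binding. I would then repeat the saturation curves at a time when all three concentrations had reached their floors.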